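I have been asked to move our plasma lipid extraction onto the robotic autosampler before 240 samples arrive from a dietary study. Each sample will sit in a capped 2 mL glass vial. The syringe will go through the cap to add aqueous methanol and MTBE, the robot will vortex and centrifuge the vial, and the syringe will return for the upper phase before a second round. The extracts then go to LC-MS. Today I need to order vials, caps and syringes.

Our usual PTFE/silicone septa are tempting because they reseal. But repeated piercing will fracture the facing, and vortexed MTBE will reach the silicone, extracting polysiloxanes that can suppress lipid signals. I will order plain PTFE discs without backing, which should lower those peaks roughly a hundredfold or more. Blunt needles can core these discs, so I also need a conical side-port needle (point style 5). The discs work without resealing, provided I keep waiting vials near 4°C and process them promptly. The benefit may vary by supplier, so I will check fully pierced and vortexed blanks.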